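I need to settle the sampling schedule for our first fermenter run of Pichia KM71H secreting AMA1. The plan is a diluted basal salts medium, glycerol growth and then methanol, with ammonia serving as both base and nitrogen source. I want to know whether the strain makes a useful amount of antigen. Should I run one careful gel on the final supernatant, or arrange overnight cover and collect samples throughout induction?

The usual choice would be the final gel, but it can only show what survives. In this kind of culture, proteolysis can begin abruptly and clear all the AMA1 from the supernatant. A productive strain would then give the same empty lane as a useless one, so I need the series.

I'll take a sample before methanol and another every few hours until harvest. Each gets an ammonium measurement and a lane on a reducing gel. A band that builds up and then disappears means degradation. If ammonium runs out beforehand, that supports a nitrogen shortage, possibly with starved cells releasing proteases. If plenty remains, I should look elsewhere.

Should the band vanish, my first attempt at a fix will be three cultures run together. One gets 5 g/L ammonium chloride in its starting medium, one gets equimolar sodium chloride at 5.5 g/L, and one gets nothing extra. The last has to lose its product again, or the comparison tells me nothing about rescue. Protection by ammonium chloride alone would implicate ammonium. Protection by both salts would suggest an ionic strength effect, and protection by neither would suggest another cause.

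I want those controls because the supplement is only the likely reason that the known working process works. For actual production, I should copy that process whole before changing anything. It uses roughly one-fifth basal salts, 5 g/L ammonium chloride, EDTA, and reduced copper and cobalt, at pH 6 and 30°C. Induction starts at an OD600 of 220 to 240, with 4 to 6 hours of adaptation followed by 12 to 16 hours near 0.07% v/v methanol. Even then, I should expect about half the purified protein to be clipped.

If repeated unsupplemented runs accumulate intact antigen to the end, I'll stay with ammonia alone. If they lose it, I'll keep the supplement provided it preserves more intact protein. I'm booking the overnight cover.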